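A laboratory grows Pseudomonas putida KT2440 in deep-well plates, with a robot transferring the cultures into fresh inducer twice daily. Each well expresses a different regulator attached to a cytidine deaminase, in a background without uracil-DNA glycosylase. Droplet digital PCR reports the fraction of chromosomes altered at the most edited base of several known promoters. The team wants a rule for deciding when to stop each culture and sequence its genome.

Let f be the edited fraction. If unedited sites convert at rate k and all cells grow equally, then df/dt = k(1 − f), giving f = 1 − exp(−kt). This suggests stopping as late as possible.

However, carriers may grow more slowly, because of this edit or others in their genomes. While other cells multiply by 2^g, carriers with a fractional deficit s multiply by 2^((1 − s)g). Growth alone therefore scales their odds by 2^(−sg). Combining both processes, with μ as the growth rate of noncarriers, gives:

df/dt = (1 − f)(k − sμf).

If costly edits pile up or editing slows, sμf can overtake k. The fraction then falls although no edit has reverted. This mechanism is unproven, but editing can indeed turn downward across targets after about a day, even with only two or three generations per transfer.

Because k and s are unknown and can change, the stopping time must be measured. Store cells at every transfer for three days, assay strong and weak targets, and sequence each regulator's sample with the highest editing. Where no series is possible, use 24 hours provisionally.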